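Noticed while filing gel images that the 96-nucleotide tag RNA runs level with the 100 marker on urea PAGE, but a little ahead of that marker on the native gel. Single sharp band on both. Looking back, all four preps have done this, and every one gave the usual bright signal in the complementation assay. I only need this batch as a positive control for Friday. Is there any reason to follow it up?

No, there is nothing here to follow up, and this batch is fine to use as Friday's positive control.

On urea PAGE the RNA is unfolded and runs mainly by length, so 96 nucleotides sitting level with the 100 marker is what you would expect. On a native gel, shape matters too, and a compactly folded RNA often runs a little ahead of a marker of similar length. A single sharp band on both gels, the same pattern in four preps and a bright signal every time all point to intact, consistently folded RNA.

Add a line to the filed images saying that this is its normal native mobility, and keep the batch frozen until you set up the assay as usual.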